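Normal mouse immune cells, stained for the protein LRRK2, can look just like cells lacking its gene. The same staining works on human cells. Mice probably just have less of the protein, so a difference in amount reads as absence.

I also read about embryonic neurons grown on stripes of a guidance protein. A coating that repels one population leaves another evenly scattered. With five times as much, those seemingly indifferent cells gather on the stripes. In both cases, conditions adequate for one subject leave another below the threshold for a visible response.

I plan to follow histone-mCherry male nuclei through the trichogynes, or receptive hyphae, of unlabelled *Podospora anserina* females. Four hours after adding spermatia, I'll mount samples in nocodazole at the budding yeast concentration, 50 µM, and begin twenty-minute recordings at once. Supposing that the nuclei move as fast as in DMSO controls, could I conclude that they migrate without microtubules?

My negative would also rest on conditions that suit a different subject, where a partial difference in sensitivity can pass for no response. Yeast stands in for the human cells or the repelled neurons, and trichogyne bundles for their overlooked counterparts. Bundles might remain and carry nuclei, unseen in my unlabelled females, so I couldn't claim independence. The stripes are the closer match for a remedy, since I need more input, and better detection alone won't remove any tracks.

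Acute clearance in *Podospora* can take about 350 µM, with bundles still standing at 175 µM. Nobody knows why, and not all labs find the same, so I must look for myself. I'll switch to tubulin-GFP females and titrate from 30 to 350 µM in trichogynes themselves, whose bundles are thicker than vegetative ones. With a 10 mg/mL stock, the highest dose is 10.5 µL per mL, and controls get matching DMSO. I'll count continued migration as evidence only where I can see that the bundles have gone.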